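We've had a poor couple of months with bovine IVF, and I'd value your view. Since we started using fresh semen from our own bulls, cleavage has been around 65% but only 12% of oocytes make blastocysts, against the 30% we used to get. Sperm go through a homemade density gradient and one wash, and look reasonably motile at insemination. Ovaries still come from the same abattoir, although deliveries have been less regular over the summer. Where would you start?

I'd start with the switch to fresh semen, with summer oocyte quality a close second. Split one oocyte pool between your previous frozen semen and each of your bulls separately, using about 50 oocytes per group over three runs. If frozen returns to 30%, it's the bulls or sperm handling. If everything stays poor, look to the oocytes or culture.

On the semen side, bulls differ widely in blastocyst yield despite good motility, and conditions set for frozen sperm may not suit fresh. Stain some extra zygotes with Hoechst at 18 to 20 hours. More than about 10 to 15% with three or more pronuclei suggests polyspermy, so lower the sperm dose. If few are penetrated, try heparin at 2, 10 and 20 µg/mL with 1 million sperm/mL. Normal fertilization followed by arrest points towards sperm DNA damage. Heat or fever can affect semen for about two months, so change bull or retest later.

Include a group prepared on a commercial gradient with two washes, since fresh semen brings more seminal plasma and bacteria. If that rescues development, adopt it.

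Summer heat reduces oocyte competence, often into autumn, and irregular deliveries may mean longer holding. Log arrival temperature and time since slaughter, aim to aspirate within about four hours, and keep only oocytes with even cytoplasm and several compact cumulus layers. Last summer's records may show whether this dip is seasonal. If good, promptly delivered oocytes also fail with frozen semen, check incubator gas and temperature independently, then any new oil, BSA or serum lots.

Meanwhile, use proven frozen semen for the runs that matter.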